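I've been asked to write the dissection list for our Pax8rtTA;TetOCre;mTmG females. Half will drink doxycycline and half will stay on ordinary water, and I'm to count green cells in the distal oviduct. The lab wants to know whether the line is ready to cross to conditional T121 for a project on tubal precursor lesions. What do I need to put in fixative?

I must take the thymus along with the oviduct, from both water groups. This driver recombines in thymic epithelium without induction, even when the oviduct looks perfectly tight. That probably explains why its T121 offspring develop a fatally enlarged thymus. My list has to cover where T121 could do damage as well as where Pax8 is expressed.

I'll co-stain for epithelium and set background with Cre-negative reporter littermates. If thymic epithelium is green, I'll pilot dosed and undosed T121 mice through our endpoint, checking breathing and thymus weight against Cre-negative siblings.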